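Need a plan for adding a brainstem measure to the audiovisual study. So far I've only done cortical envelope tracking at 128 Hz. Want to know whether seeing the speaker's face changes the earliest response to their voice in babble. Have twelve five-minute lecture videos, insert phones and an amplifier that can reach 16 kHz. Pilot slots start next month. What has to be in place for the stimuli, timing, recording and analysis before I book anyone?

I'd derive a speech-evoked brainstem response by deconvolution, with wave V as the main measure. Your equipment suits this, but an hour of material is tight in babble, so use just two conditions, moving face and still face, at one signal-to-noise ratio.

- For stimuli, keep the clean voice separate from the babble, shorten pauses only if you can preserve lip sync, and cut one-minute trials. Start at 65 dB SPL and about +3 dB SNR, since heavier masking shrinks wave V. Present every clip in both conditions over two counterbalanced sessions, with identical audio, and invert polarity on half the trials.
- For timing, record an audio loopback and aim for jitter below 0.1 ms. Mark both ends of each trial to correct clock drift, allow about 0.9 ms for standard tubes, and check lip sync with a photodiode.
- Record at 16 kHz from Cz against the earlobes, with a forehead ground, impedances below 5 kΩ and a passband reaching about 3 kHz. Keep your cortical channels, and put the transducers well away from the leads. Support the head, because neck tension adds noise.
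- For analysis, use an auditory nerve model of the clean voice as the regressor, since your usual envelope is too slow. Half-wave rectified audio is simpler but noisier. Deconvolve in the frequency domain, weight trials by inverse variance, and filter causally at about 30 to 1500 Hz. Fix your amplitude and latency measures beforehand, expecting wave V around 6 to 9 ms. Cortical responses to pauses can shift the baseline under wave V, and a face might change them, so check whether the conditions separate before zero lag. If they do, try zeroing the filtered EEG in both conditions during the voice's pauses of about half a second or more, then refit.

Before booking, run two colleagues through five minutes of clicks, ten minutes of speech in quiet, the babble conditions and a clamped-tube block with the video playing. You want wave V in both halves of the babble data and nothing when clamped. If it's marginal, raise the SNR or resynthesize the voice as peaky speech, which sharpens the response.

Any face effect will probably be small, so use the pilot's repeatability to set your sample size.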